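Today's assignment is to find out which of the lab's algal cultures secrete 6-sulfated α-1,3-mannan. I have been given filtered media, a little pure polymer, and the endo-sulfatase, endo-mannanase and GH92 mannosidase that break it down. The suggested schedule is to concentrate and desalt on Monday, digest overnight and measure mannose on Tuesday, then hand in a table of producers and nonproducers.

That schedule could make every producer look negative. Crude concentrate can silence active enzymes, so I need an anion-exchange step first. I will try washing at 1.35 M NaCl and eluting at 2.5 M, check by acid hydrolysis that the mannan lands there, and desalt. Since digestion yields largely mannose-6-sulfate, I must also order an exo-acting sulfatase to free the mannose. The interference is poorly characterized, so I will spike negative eluates and buffer with pure polymer and compare the gains. Any blank that skipped the column or fails that check goes down as inconclusive.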